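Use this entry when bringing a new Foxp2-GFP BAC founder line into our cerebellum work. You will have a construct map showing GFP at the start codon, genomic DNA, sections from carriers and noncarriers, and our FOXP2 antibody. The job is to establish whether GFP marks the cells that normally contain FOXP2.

People usually count double positives, but a leftover FOXP2 fragment fused to GFP can bind the antibody and guarantee overlap.

1. Compare staining between genotypes, because cytoplasmic FOXP2 tracing GFP suggests reporter detection.
2. Sequence and translate the junction upstream of GFP, because maps can omit retained codons.
3. Stain cultured cells expressing any fusion to test recognition.
4. If it stains, discard the overlap and use calbindin as an independent reference. Compare GFP in carriers with FOXP2 in age-matched noncarriers, scoring the fraction of labeled cells containing calbindin and the reverse.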